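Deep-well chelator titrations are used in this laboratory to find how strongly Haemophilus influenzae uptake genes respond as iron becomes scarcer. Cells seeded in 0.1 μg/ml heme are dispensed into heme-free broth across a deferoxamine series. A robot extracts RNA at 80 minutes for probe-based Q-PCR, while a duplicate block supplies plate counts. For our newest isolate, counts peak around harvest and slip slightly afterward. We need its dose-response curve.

Reseed this isolate at about 2 μg/ml heme and validate its RNA before fitting any curve.

1. Hold back the existing results. Even a small, repeatable loss after harvest can mean that RNA was already too variable for Q-PCR, probably because heme reserves fail before viability does.
2. Grow two-hour seeds at 0.1, 2 and an intermediate number of μg/ml heme, then wash and dispense them. Requirements differ among isolates.
3. Plate every half hour to 150 minutes, because stopping at harvest hides the warning.
4. Compare total RNA and target yields from independently grown seeds. Neighboring wells share one history, and counts cannot predict Ct scatter.
5. Verify that hitA, tbp1 and hxuC, normalized to gyrA, rise on depletion and drop when iron and heme return, while ompP2 holds level. This shows that regulation remains measurable.
6. Adopt the lowest concentration giving lasting viability, repeatable yields and clear regulation. Use it throughout the block so that only chelator dose varies.

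The suggested concentration rests on limited evidence, so run these checks in the blocks themselves.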